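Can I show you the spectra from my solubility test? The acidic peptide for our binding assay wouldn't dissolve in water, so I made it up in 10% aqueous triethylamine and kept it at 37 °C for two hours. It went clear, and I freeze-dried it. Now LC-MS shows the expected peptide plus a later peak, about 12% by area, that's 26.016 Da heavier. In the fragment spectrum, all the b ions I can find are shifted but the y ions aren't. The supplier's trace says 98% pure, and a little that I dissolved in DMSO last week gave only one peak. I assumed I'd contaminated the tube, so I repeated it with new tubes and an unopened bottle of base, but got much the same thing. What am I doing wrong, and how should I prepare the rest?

The triethylamine is almost certainly responsible, and your description is enough to go on. It can carry or generate acetaldehyde, which condenses with a peptide's N-terminus to add 26.016 Da, giving a Schiff base that may cyclise to an imidazolidinone. That fits the shifted b ions, unshifted y ions and later elution. Even unopened or distilled base can do this, and two warm hours in 10% base would encourage it.

For the rest, I'd do the following:

1. Use DMSO, since it already gave one peak. Make a 5 to 10 mM stock if solubility allows, and dilute into assay buffer, keeping DMSO at or below about 1% and matched in controls.
2. If the assay won't tolerate DMSO, try a little at 1 mg/mL in 50 mM phosphate, pH 7.5 to 8. Acidic TFA salts often fail in water simply because they lower the pH.
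3. If it stays cloudy, add 0.1% ammonium hydroxide in small portions until just clear, then dilute promptly into buffer without heating. With free cysteine, favour degassed neutral buffer, since base and DMSO both promote oxidation.
4. Spin, check the supernatant's concentration and LC-MS trace, and freeze single-use aliquots.

If only triethylamine will do, first trap the aldehyde with n-propylamine at 7 to 9 mol% of the base, about 5 µL per mL of your 10% solution. Wait 20 minutes at room temperature before adding peptide. Try a little first, checking by LC-MS that the extra peak is absent.

Keep the material you've already exposed out of the binding assay, because the altered N-terminus could change affinity. If you're short of peptide, recover the parent by HPLC and recheck its purity.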